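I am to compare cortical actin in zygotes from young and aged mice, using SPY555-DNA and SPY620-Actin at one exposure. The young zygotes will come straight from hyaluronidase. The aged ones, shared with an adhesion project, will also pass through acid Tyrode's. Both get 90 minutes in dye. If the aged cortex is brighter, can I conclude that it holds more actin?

My groups differ in handling as well as in biology. A stain's brightness reflects how well the specimen takes the label, so a step given to only one group can masquerade as a difference in the target. Here the acid strips the zona from the aged zygotes alone. I would expect them to look brighter even with identical actin, and I might blame age.

So I couldn't conclude that. Zona removal reportedly strengthens labeling with these dyes considerably, small as they are. That is one laboratory's observation, with no known mechanism or correction factor. I'll put both groups through acid Tyrode's, retrieve them as the zona dissolves, wash through several KSOM drops and stain them in parallel. I'll choose the exposure on zona-free spares, leaving headroom for condensed chromosomes.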